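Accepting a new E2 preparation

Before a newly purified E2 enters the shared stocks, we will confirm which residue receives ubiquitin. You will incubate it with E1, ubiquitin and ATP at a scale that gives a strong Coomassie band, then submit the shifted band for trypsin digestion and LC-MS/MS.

1. Omit DTT and mercaptoethanol, which cleave thioesters. Reduce with TCEP if necessary.
2. Charge UbcH5c and its C85S mutant as standards. When abundant, both give identifiable diglycine peptides after boiling and in-gel digestion.
3. Compare boiled and unheated portions of all three by gel, because heat can remove ester-linked ubiquitin. If conjugates weaken, use room-temperature SDS.
4. Allow +114.0429 Da on cysteine, serine and threonine, which lysine-only searches miss.
5. If standards fail, troubleshoot. If only your E2 fails, see whether a short pH 5 digest helps before dismissing lability.
6. Record the residue that fragments identify.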